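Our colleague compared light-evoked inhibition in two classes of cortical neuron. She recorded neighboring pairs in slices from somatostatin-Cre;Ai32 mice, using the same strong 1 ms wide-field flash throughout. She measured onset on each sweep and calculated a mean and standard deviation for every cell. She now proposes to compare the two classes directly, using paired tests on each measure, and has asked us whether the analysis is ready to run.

Her analysis can go ahead. Latencies need separating by expression route when some animals receive ChR2 from a virus and others from a reporter allele, because the reporter can add a steady delay without detectably increasing jitter. All her recordings use one driver and Ai32, so no difference in route can separate her cell classes. She should calculate the within-pair differences in mean latency and in standard deviation, test each as planned, and report confidence intervals. No correction for expression route is needed.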